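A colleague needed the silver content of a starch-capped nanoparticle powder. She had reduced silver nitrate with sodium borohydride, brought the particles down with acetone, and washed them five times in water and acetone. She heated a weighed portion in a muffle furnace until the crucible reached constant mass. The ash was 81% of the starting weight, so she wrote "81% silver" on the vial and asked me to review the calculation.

The label should read "at most 81% silver." Borohydride becomes sodium borate, which acetone can precipitate with the particles at every wash. In a furnace, that salt loses its water and stays in the crucible, so constant mass does not prove the ash is pure metal. The overstatement could approach a fifth, although evidence on its size is thin. She should dissolve a weighed portion of the original powder in nitric acid, titrate the silver with thiocyanate, and relabel the vial. If the result falls below the ash fraction, she should test for boron and sodium.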